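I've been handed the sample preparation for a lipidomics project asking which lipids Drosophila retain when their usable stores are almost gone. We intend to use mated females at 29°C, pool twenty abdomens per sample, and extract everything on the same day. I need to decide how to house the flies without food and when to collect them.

I'll be tempted to recognise "almost gone" by the onset of deaths. But taking away food takes away many things together, and whatever replaces it has properties of its own. If these shorten life, an animal close to death may still be some way from the end of its stores.

The obvious replacement here would be PBS agar, and flies on that can die earlier than their energy supply dictates. I might then list lipids as protected from use when the flies simply hadn't reached them. Water agar has no added minerals either, so I can't assume that it solves the problem.

I'll keep the salts, trace metals and buffer of the holidic diet in 2% agar, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins. This prolongs survival relative to PBS, with about ten days as the upper range. Why is unknown, and the evidence is narrow, so I'll pilot our strain on all three media.

Provisionally, I'll collect on days zero, three, five and seven, and later if survival allows. Oenocytes gain lipid for roughly three days and lose it later, so an early harvest would catch a different state. Triglyceride and glycogen assays on sisters near death should show whether the final sample deserves to be called depleted.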